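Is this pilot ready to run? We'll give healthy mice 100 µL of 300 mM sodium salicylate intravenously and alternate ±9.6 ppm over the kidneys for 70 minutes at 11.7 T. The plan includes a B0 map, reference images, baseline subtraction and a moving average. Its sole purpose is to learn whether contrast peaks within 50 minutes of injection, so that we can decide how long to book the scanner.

Breathing motion is the common concern in kidney imaging, but your moving average addresses those fluctuations.

What catches my eye is that you inject the detected molecule directly. That can sacrifice signal when a quickly converted precursor reaches the organ more readily. It is apparently why aspirin DL-lysine, itself silent, gives around three times the kidney contrast of sodium salicylate. If you were asking how bright the kidneys can get, your pilot would give too low an answer.

You are asking only when the curve turns over, however. Both agents peak at about 30–40 minutes, so the taller curve would lead to the same booking, and salicylate's roughly 5% contrast is enough to follow.

Run it as written. Saturate at 6 µT for 3 seconds with a 10-second repetition time, begin with an averaging window near 20 images, and read the peak time from the smoothed curve.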